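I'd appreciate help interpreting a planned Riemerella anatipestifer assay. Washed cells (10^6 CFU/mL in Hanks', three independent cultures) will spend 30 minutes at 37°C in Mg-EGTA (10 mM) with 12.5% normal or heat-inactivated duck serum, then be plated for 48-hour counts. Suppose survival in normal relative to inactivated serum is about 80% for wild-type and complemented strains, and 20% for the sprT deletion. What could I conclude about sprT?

Let's work out what differs between our tubes. Mg-EGTA removes the calcium needed by the classical and lectin pathways while supplying magnesium for the alternative pathway. Heating disables complement, so our ratio mainly measures killing that depends on the alternative pathway.

We might worry that EGTA itself kills the mutant by removing calcium from its outer membrane. However, both tubes contain the same chelator, so independent toxicity cancels. If EGTA killed half the mutant cells, it would halve both counts and leave the ratio unchanged. To generate our result, it would have to act much more strongly in normal serum, which would still imply a heat-labile serum activity.

Could chelation instead make the mutant more vulnerable to that activity? Some sensitisation is possible, but EGTA largely spares magnesium, which stabilises the outer membrane, and exposure lasts only 30 minutes. It is unlikely to account for a fourfold gap. Comparing the inactivated-serum counts with the inoculum would also reveal any substantial envelope fragility.

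We can conclude that sprT helps R. anatipestifer resist killing by duck serum under these conditions, most likely killing through the alternative complement pathway. Deletion cuts relative survival from 80% to 20%, and restoration by complementation ties the defect to sprT rather than a secondary mutation or polar effect. Since SprT is a type IX secretion component, it may act through exported proteins or surface properties, so we have not shown that it inhibits complement directly.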